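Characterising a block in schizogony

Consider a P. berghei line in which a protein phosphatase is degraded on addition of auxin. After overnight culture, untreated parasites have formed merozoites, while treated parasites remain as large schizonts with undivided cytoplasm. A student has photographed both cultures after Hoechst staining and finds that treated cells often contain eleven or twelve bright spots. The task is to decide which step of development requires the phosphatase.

A quick reading would credit these cells with a dozen nuclei, although they may have only about half that number. Mitosis in Plasmodium is closed, meaning that chromosome sets separate inside an intact envelope. Because the final nuclear division accompanies segmentation, an unsegmented cell can display separate spots within nuclei that have yet to divide.

Two separate tallies are therefore required from each culture. Nuclear bodies are counted on a Giemsa thin smear, and Hoechst foci are counted in an aliquot taken at the same time. Both are sorted into classes of 2–5, 6–10 and more than 10. As P. berghei usually produces 12–13 merozoites, the highest class generally requires the last division. The two tallies should roughly agree in segmented controls.

If treated cells often reach the highest class by Hoechst but seldom by Giemsa, and flow cytometry shows normal DNA content, the pattern is consistent with segregation without final nuclear division. This interpretation rests on limited evidence, and crowded nuclei can look like one on a smear. An envelope marker or electron microscopy is needed to confirm it.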